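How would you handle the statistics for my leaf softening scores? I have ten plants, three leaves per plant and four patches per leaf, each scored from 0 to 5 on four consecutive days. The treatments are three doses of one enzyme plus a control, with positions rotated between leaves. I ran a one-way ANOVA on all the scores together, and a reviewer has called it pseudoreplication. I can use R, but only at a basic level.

The reviewer is right, because your ANOVA treated 480 scores as independent when they came from ten plants. Your design is sound, though. I would reduce the data to one value per plant per treatment and run an ANOVA with plant as a block.

1. Arrange the data with one row per score and columns for plant, leaf, position, dose, day and score. Call the data frame d, and code the control as dose 0.

2. Average over leaves and days, giving 40 values that describe overall softening. Using only the final day is also reasonable, but don't choose by which gives the best p value.

   `d$plant = factor(d$plant)`

   `d$dose = factor(d$dose)`

   `a = aggregate(score ~ plant + dose, data = d, FUN = mean)`

3. Fit the model. Dose should have 3 degrees of freedom and the residual 27.

   `m = aov(score ~ plant + dose, data = a)`

   `summary(m)`

4. Install the emmeans package and compare each dose with the control, using its Dunnett-style adjustment.

   `library(emmeans)`

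   `confint(contrast(emmeans(m, "dose"), "trt.vs.ctrl"))`

5. Check the residuals with `plot(m)`. Averages of twelve scores usually behave well, but if the controls are nearly all zero or the top dose is stuck at 5, use a Friedman test instead, followed by paired Wilcoxon tests with Holm correction.

   `friedman.test(score ~ dose | plant, data = a)`

If your claim concerns how fast softening develops, use an ordinal mixed model, fitted with clmm in the ordinal package. It needs dose, day and their interaction as fixed effects, with random effects for plant, leaf and patch, each uniquely labelled. It can struggle with all-zero controls, so get a statistician's help.

Report differences with confidence intervals, and plot each plant's means across doses. You can tell the reviewer: "Scores were averaged within each plant and treatment and reanalysed as a randomised complete block design, with plants as blocks (n = 10)."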